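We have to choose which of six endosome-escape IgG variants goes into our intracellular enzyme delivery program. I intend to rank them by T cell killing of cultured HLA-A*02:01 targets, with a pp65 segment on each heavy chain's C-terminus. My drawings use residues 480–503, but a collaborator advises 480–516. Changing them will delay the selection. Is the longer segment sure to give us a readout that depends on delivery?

Yes. For this epitope and allele at the end of an IgG heavy chain, that change is an established fix.

With 480–503, the epitope gets onto surface HLA without entering the cell. Even a variant incapable of escape will trigger killing, so you could advance an antibody that leaves your enzyme stranded in endosomes. Continuing the native sequence to 516 blocks this route, and display then requires cytosolic delivery and processing. It remains an open question whether whole fusion or fragments load from outside, but the tail works in either case. With an effective carrier, expect killing comparable to that with free minimal peptide.

Give all six variants the identical 480–516 segment, including its 15 upstream residues. Avoid compromising on a short extension, since fewer than about seven added residues yield no display, whereas about 13–16 give the strongest killing. Titrate the variants side by side, with an escape-deficient fusion as the negative control and free 495–503 as the positive control. Accept the delay and choose your lead from the tailed panel.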